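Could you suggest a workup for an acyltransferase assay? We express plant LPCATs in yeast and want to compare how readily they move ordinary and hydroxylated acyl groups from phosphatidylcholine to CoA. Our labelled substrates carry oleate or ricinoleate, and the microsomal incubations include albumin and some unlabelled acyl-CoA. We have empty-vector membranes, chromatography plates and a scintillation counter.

Most people would begin by counting aqueous acyl-CoA and pouring away the chloroform. That would discard nearly all your ricinoleate product. The yeast's thioesterases split ricinoleoyl-CoA around five times as fast as oleoyl-CoA, and albumin gives useful protection only to the latter. Unlabelled acyl-CoA does not stop the loss, so a preferred substrate can look inactive.

Plan to recover both products. After extraction with acetic acid and chloroform/methanol, run the lower phase on a plate and count the free fatty acids. Keep the protein precipitate with the upper phase, wash three times with chloroform, and saponify. Acidify, extract, separate and count those acids too.

For each substrate, add the two counts, subtract the corresponding empty-vector total, and divide by specific radioactivity. Compare these values.

Include tubes with enough DTNB to exceed all free thiols. This removes CoA, so LPCAT-driven release should almost disappear while phospholipase activity continues. If you later change host or try another unusual fatty acid, test the stability of its CoA ester afresh with control membranes.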